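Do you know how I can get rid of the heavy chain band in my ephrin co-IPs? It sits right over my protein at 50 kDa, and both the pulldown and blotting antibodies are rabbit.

Switch to a secondary that recognises only native rabbit IgG, such as TrueBlot or VeriBlot. It will detect your blotting antibody while largely ignoring the denatured heavy chain. Boil the samples thoroughly with fresh DTT, because incompletely denatured IgG still shows up.

If a band persists, I'd try these in order:

1. Use a light chain specific anti-rabbit secondary. This leaves a band near 25 kDa, so check that none of your partners runs there.
2. Conjugate HRP directly to your blotting antibody, which removes the secondary altogether. Most kits need antibody free of BSA, Tris and azide.
3. Crosslink the pulldown antibody to the beads with 20 mM fresh DMP in 0.2 M borate, pH 9, for 30 minutes. Quench with ethanolamine and prewash with glycine to remove uncoupled antibody. Elute your IP with 0.1 M glycine, pH 2.5, and neutralise with Tris. Crosslinking can reduce binding, so test a small batch.
4. Blot with a mouse or goat primary and a secondary cross-adsorbed against rabbit.

On the next gel, include input, a rabbit IgG control IP and antibody plus beads without lysate. Any 50 kDa signal in that last lane comes from your reagents. Protein A shed from boiled beads can also bind antibodies in this region, and glycine elution helps with that too.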